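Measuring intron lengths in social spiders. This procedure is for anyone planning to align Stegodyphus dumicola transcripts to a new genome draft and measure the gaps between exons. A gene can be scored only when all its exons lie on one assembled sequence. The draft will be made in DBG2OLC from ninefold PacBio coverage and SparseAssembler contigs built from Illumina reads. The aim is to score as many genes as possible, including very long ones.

1. Plot contig depth against length, because suitable limits depend on your library.
2. Keep contigs over 300 bp, initially at 0.5 to 1.5 times the depth where long contigs cluster. Expect to discard most.
3. Give DBG2OLC that subset. In this spider, with such shallow long reads, supplying everything produces a shorter, more broken assembly, and breaks inside genes prevent scoring.
4. Polish using all quality-passed short reads, since polishing doesn't depend on the contigs.
5. Longer pieces aren't necessarily more accurate, so map the long reads back and score introns with continuous support.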